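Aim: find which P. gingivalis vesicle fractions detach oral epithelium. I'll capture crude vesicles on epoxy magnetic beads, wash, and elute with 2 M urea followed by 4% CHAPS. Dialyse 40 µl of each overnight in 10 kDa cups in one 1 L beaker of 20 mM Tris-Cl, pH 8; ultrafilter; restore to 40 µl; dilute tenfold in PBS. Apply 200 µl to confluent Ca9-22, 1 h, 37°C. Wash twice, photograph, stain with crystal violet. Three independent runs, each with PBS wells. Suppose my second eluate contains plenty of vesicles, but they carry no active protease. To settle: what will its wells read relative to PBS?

Rapid detachment depends on gingipains cleaving adhesion proteins, so vesicles without active protease should leave the monolayer attached. Could leftover CHAPS strip it anyway? It starts at about 65 mM, but its small monomers and high critical micelle concentration (roughly 6 mM) make it readily dialysable, and the bath is 25,000 times the sample volume. Even if 10% survived dialysis and ultrafiltration, cells would see only about 0.65 mM, too little to strip them in an hour. Urea clears faster still. The second-eluate wells should therefore show intact, confluent sheets, with crystal violet staining at about 100% of the PBS wells.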